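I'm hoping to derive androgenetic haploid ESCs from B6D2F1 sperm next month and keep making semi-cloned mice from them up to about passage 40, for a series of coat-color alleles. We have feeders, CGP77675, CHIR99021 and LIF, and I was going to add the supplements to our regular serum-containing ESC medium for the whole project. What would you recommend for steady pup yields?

Use your serum medium only to get started. Cells kept there gradually lose paternal H19 and IG-DMR methylation, so pup yields fall even though early passages look good. Don't skip that stage, because outgrowths begun in serum-free N2B27 cannot be passaged.

Keep feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF throughout, and derive in DMEM with 15% fetal bovine serum. An early change to N2B27 keeps both regions methylated to about passage 60, so replace the whole medium after one or two passages and stay in N2B27.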